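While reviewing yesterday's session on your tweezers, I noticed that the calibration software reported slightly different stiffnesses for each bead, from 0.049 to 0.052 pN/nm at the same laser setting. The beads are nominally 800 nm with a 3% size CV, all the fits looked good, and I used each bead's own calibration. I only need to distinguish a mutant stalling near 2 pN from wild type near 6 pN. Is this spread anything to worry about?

No, that spread is normal. Your values lie within about 3% of their midpoint, which is what I'd expect from beads with a 3% size CV plus ordinary fitting uncertainty. Using each bead's own calibration was the right choice, and you can keep all of yesterday's data.

If the software calculates drag from the nominal diameter, a bead that is 3% off in size gives roughly a 3% error in stiffness. A force error of that order is about 0.06 pN for the mutant and 0.2 pN for wild type, against a difference of 4 pN. The natural scatter between stalls will be considerably larger.

Your laser setting also suits the comparison. At 0.05 pN/nm, the mutant should stall about 40 nm from the trap centre, well clear of the roughly 9 nm of thermal motion, and wild type at about 120 nm. Provided your detector's linear range extends that far, use the same setting for both.

For the next session, carry on calibrating each bead at the height where you measure, since drag changes near the coverslip. Around ten beads per construct, with several stalls each and spread over two or three days, should be plenty. Use a motor dilution at which no more than about a third of beads move, so that most stalls come from single motors, and apply the same stall criterion to both constructs. When you plot the results, show one mean per bead so that a particularly busy bead doesn't dominate.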